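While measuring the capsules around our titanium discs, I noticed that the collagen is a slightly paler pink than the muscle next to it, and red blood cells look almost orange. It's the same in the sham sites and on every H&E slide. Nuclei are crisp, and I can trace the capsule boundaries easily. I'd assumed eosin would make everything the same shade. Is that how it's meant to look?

Yes, that's how a good H&E should look. Eosin is one dye, but tissues take it up differently according to how densely their proteins are packed and how much positive charge they carry. You should see at least three shades:

- Red blood cells are the brightest, often orange-red, because they are packed with hemoglobin.
- Muscle is a deep pink to red.
- Collagen is usually a lighter pink, especially where it is loose or newly formed.

Histologists use that separation as a sign that the eosin has been properly differentiated. With crisp nuclei, clear boundaries and the same appearance in your shams, there's nothing to change or restain.

Carry on measuring, using the same boundary rule throughout. Take thickness perpendicular to the implant surface at several evenly spaced positions, ideally blinded to group, and average them for each implant. Where the capsule meets muscle, that difference in shade is a handy guide to its outer edge.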